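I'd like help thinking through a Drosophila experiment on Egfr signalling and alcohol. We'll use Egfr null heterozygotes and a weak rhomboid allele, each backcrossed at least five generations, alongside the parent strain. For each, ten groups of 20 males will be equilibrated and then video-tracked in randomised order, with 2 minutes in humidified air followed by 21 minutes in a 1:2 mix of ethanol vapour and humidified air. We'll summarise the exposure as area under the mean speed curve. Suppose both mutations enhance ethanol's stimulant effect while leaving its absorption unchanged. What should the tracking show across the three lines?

I'm picturing what the flies meet on their way through the assay. Transfer agitates them, and moving air can both arouse and dry them. Equilibration and humidification should keep those effects small over 23 minutes, and the air recording will reveal any baseline difference between the lines.

Ethanol is also an odour, so its arrival should cause a startle before much has been absorbed. Could altered Egfr signalling change that sensory response and distort the area? It might change the burst, but that occupies roughly one minute out of 21. Even a sizeable difference would probably move the total by only a few percent, and I could see it separately on the trace.

Then there's ethanol's sedative action. If the mutants became hyperactive sooner but also collapsed sooner, stronger stimulation might yield no extra area. As a rough illustration, flies walking 30% faster would have to lose nearly five minutes of activity to cancel their gain. That is a real concern with concentrated vapour, but one part in three is a moderate exposure that should mostly sustain hyperactivity over this period. Absorption is unchanged, and greater stimulation needn't bring greater sedation, so I wouldn't expect late slowing to erase the difference.

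I therefore expect all three lines to show low, probably similar speeds in air, a brief spike at vapour onset, a dip, and then a sustained rise over several minutes as ethanol accumulates. In that sustained phase, both the Egfr heterozygotes and the rhomboid mutants should run faster than the parent strain, possibly rising earlier, and both should give a larger area under the curve. I can't rank the two mutants, because losing one Egfr copy needn't reduce signalling more than a weak rhomboid allele does.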